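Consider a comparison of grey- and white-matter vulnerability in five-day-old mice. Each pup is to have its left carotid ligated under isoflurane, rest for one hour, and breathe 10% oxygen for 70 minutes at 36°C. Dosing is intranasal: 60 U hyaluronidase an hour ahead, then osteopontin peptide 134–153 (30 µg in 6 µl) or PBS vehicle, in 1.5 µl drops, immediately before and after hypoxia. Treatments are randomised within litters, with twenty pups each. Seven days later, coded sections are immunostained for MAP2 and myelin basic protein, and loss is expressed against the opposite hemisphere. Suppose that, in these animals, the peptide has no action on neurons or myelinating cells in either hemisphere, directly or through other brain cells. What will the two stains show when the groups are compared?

With action on brain cells excluded, a group difference would need another route, such as altered breathing or circulation.

Nasal dosing could obstruct breathing and deepen hypoxia, since 6 µl is appreciable for a pup of roughly 3 g. However, both groups receive the same drops, hyaluronidase and handling, so only something peculiar to the peptide solution matters. At roughly 2 kDa, 30 µg in 6 µl is about 2.5 mM. Even with counterions, it adds only around 10 mOsm to PBS's 300, with negligible extra viscosity. The airway burden should match.

Absorbed peptide might instead affect platelets or leukocytes through its RGD motif. Both doses total about 30 nmol, giving a ceiling near 30 µM in roughly 1 ml of extracellular fluid. Partial absorption and clearance within minutes should leave a few micromolar at most, whereas linear RGD peptides generally need tens to hundreds, sustained, to block integrins. A lasting change in injury is unlikely.

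Both groups should therefore show loss of MAP2 and myelin basic protein on the ligated side, varying considerably between pups, with no systematic difference between peptide and vehicle for either stain. The two stains may show different percentage losses, but that relationship should be the same in both groups.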